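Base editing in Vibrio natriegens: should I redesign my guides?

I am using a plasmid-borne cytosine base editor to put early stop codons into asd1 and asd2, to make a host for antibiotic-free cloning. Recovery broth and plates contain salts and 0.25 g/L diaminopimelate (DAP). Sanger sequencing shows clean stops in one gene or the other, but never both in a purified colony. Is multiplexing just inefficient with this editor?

Blaming the editor would misread these colonies, since both guides evidently work. Your double mutants are probably dying. V. natriegens does not appear to be rescued by external DAP, possibly because it imports too little for its cell wall. Single mutants live on the remaining isozyme.

Give the cells a spare gene before making the second stop.

1. Take an asd1 mutant and cure its editor.
2. Introduce constitutively expressed asd1 on a plasmid whose origin and marker are compatible with the editor's.
3. Edit with the asd2 guide alone, after checking that it cannot target the spare. Select for both plasmids on ordinary salt-supplemented medium.
4. Edit an empty-vector strain alongside, on DAP.
5. Sequence both loci using chromosome-specific primers. Complemented mutants will not be DAP dependent.
6. Cure the editor, withdraw antibiotics and measure plasmid retention.

This advice is inferred from failed deletions, and uptake itself is unmeasured, so keep the control. Getting double mutants only with the spare gene points to failed rescue rather than failed editing.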